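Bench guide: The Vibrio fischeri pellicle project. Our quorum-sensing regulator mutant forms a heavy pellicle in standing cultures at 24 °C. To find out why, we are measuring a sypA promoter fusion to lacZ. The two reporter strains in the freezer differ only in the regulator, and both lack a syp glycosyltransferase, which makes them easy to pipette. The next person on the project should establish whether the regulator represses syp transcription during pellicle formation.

The natural first move is to compare the two freezer strains. However, losing the glycosyltransferase can itself make the promoter respond to the regulator, even though that deletion removes no known regulatory gene. Apparent repression may almost disappear when polysaccharide synthesis works.

1. Add the reporter to wild type and the regulator single mutant. **This pair decides the question**, because it makes normal matrix.
2. Assay all four strains together from standing cultures, as shaking can hide effects.
3. Homogenize each entire culture and check that aliquots match. Persistent clumps spoil OD600, so in that case lyse thoroughly and use total protein for every strain.
4. Record each pair's ratio and absolute difference. Compare ratios through the regulator-by-background interaction in a two-way ANOVA on log activity.
5. Remake the freezer strains if they alone respond, to exclude stray mutations. If the response returns, call it background dependent.
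6. If the intact pair barely differs, try cellulose deletions and reporters, since another component may explain the pellicle.

This behavior is documented for only one regulator and promoter, so assume no particular size or direction.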